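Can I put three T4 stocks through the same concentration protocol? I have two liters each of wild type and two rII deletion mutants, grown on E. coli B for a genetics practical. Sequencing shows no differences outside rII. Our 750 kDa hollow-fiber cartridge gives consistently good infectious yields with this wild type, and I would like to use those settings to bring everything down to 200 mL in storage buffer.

A plaque titer counts only phage that remain infectious, and survival during filtration depends on how the particle is built. That becomes a concern with altered heads. In particular, T4 bypass strains lacking both the vertex protein gp24 and the decoration protein Hoc can be retained by the membrane yet lose infectivity. Those strains should default to size exclusion.

Your mutants differ only in rII, which affects lysis and growth in lambda lysogens. Their heads are wild type, with gp24 and Hoc in place, so your existing experience with the cartridge applies.

Go ahead with your usual settings, cleaning thoroughly between stocks so that wild type does not contaminate the mutants. Titer each stock before and after on E. coli B, and calculate recovery as (final titer × final volume)/(starting titer × starting volume). Going from two liters to 200 mL would raise the titer tenfold at complete recovery. Plan around your normal yield, and retiter shortly before the class.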